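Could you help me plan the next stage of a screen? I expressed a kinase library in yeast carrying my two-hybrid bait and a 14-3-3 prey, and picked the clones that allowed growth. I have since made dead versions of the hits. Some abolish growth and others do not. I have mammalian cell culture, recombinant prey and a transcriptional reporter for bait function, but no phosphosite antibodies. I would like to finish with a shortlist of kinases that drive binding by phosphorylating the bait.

A shortlist made only from hits whose dead versions abolish growth could omit kinases you want. Your prey binds many kinases, and one of them might both connect it to the bait and phosphorylate the bait. If the connection is enough for growth, disabling the enzyme changes nothing on the plate. Evidence on how often this happens is thin, and bridging is an inferred explanation, so test your own hits as follows.

1. Repeat the yeast assay with dead-kinase and empty-prey controls. Remove hits that do not repeat or do not need prey. Where the dead version grows, keep the hit and mark its phosphorylation status as undetermined.
2. Check both forms of each kinase for prey binding by co-immunoprecipitation. Binding is consistent with a bridge but leaves catalysis open.
3. Take every retained hit into mammalian cells. Express bait with active kinase, dead kinase or empty vector, and verify comparable levels. Immunoprecipitate the bait and calculate phosphoprotein stain signal divided by total protein signal. You need no site-specific antibody.
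4. Incubate equivalent lysates with your immobilized prey, and calculate bound bait divided by input bait.
5. Shortlist a kinase when its active form increases both ratios over both controls by more than the variation between replicates. This comparison decides the matter, whichever way the dead version behaved in yeast. Call the others "not detected", because one new phosphate may not show on a heavily phosphorylated bait.
6. Titrate active and dead forms in your reporter assay. Do the shortlisted kinases that needed activity in yeast and do not bind prey first, since their results will be clearest.

These are still candidates from overexpression. You will need a non-phosphorylatable bait mutant to assign the site, purified proteins to show direct transfer, and perturbation of the endogenous kinase to establish a physiological role.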